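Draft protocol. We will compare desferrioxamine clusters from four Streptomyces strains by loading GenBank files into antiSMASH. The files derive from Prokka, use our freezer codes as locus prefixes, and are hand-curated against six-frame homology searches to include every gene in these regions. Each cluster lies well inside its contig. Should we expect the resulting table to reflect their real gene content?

Comments. The comparison inherits an earlier program's selections, and inflexible selection can lose unconventional true cases. Drug modellers risk this when they keep only receptor models with the familiar ligand pose and thereby discard a good screener.

Default Prokka excludes coding sequences that overlap predicted RNAs, even doubtful antisense tRNAs, which is why antiSMASH is normally better given raw DNA. For a false absence to result, though, the omission must remain in the submitted file. Your regions have been checked against the DNA itself and include every gene, so expect the table to reflect real content. Proceed as drafted.

1. Run antiSMASH on the curated files.
2. Match genes by protein similarity and order.
3. Report the table under your existing locus tags.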